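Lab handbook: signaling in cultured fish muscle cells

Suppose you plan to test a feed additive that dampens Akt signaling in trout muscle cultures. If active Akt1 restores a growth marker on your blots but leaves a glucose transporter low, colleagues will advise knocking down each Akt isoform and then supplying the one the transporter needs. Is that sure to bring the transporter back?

No. The knockdowns identify what the transporter needs, and the second rescue is only the first thing to try. JNK isoforms control different outputs in cultured pancreatic cancer stem-like cells. For trout Akt, treat such a split as a possibility that an Akt1 rescue cannot exclude.

1. Deplete each expressed isoform separately, beside a nontargeting siRNA. This matters most, because it tests the members you did not supply.
2. Blot the growth marker, the transporter and the isoforms. This links each output to the kinase actually lost.
3. Try double knockdowns when single ones leave the transporter unchanged, since isoforms can cover for each other.
4. Deplete the shared upstream regulator, with and without additive, to see whether the response requires it.
5. Give two different Akt inhibitors separately, without additive. Agreement makes an off-target effect less likely.
6. Test the additive's route, because an isoform can maintain basal expression without carrying the treatment's effect. When the transporter follows a second isoform, express that isoform in active form during treatment before pursuing another pathway.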